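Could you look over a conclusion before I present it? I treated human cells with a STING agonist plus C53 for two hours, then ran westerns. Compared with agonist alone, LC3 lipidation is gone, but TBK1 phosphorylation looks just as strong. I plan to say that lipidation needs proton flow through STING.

What catches my eye is that C53 was present from the start. That can leave STING stuck in pre-Golgi puncta, still activating TBK1, so failed delivery could explain your westerns.

Stain an agonist-only time course for STING, GM130 and LC3. Then repeat your experiment, introducing C53 when Golgi overlap is greatest but LC3 puncta have yet to develop. Collect two hours after stimulation. Reports of this trapping are mixed, so compare both timings by confocal microscopy. Your claim gains support if lipidation disappears while STING still reaches and leaves the Golgi.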